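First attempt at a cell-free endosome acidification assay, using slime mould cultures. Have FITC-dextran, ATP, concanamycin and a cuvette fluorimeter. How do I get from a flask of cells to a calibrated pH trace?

Load the endosomes by feeding the cells dextran, break them gently, and follow the fluorescein excitation ratio after adding ATP. Assuming axenic Dictyostelium, shake about 2 × 10⁸ growing cells at 10⁷ per ml in HL5 with 2 mg/ml FITC-dextran for an hour at 22 °C. Wash three times in cold buffer.

Resuspend in 2 ml of cold 250 mM sucrose, 10 mM HEPES-Tris at pH 7.2, 1 mM EGTA and protease inhibitors. Push through a 5 µm polycarbonate filter, checking breakage by microscope. Spin at 800 g for five minutes, then spin the supernatant at 15,000 g for 15 minutes to leave free dextran behind. Resuspend gently in 300 µl of the same buffer and use within a couple of hours.

Add 50 µl to 2 ml of stirred 125 mM KCl, 20 mM HEPES at pH 7.2 and 3 mM MgCl2. Record emission at 520 nm, alternating excitation between 490 and 450 nm. Once the baseline settles, add 1 mM neutralised ATP, and the ratio should fall over minutes. Pretreatment with 100 nM concanamycin should prevent this.

Save the KCl for the cuvette, where chloride helps pumping. During isolation, more than roughly 25 mM monovalent salt may clump these vesicles and cost them acidity. This varies between labs, so check clumping and starting pH if you add more.

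For calibration, you'll need nigericin. Equilibrate aliquots with 10 µM in KCl buffers from pH 4.5 to 7.5, subtract unlabelled vesicle blanks, and fit ratio against pH. Without it, 0.1% Triton gives an approximate curve. FITC is unreliable below about pH 4.5, and leaked dextran makes readings too alkaline.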